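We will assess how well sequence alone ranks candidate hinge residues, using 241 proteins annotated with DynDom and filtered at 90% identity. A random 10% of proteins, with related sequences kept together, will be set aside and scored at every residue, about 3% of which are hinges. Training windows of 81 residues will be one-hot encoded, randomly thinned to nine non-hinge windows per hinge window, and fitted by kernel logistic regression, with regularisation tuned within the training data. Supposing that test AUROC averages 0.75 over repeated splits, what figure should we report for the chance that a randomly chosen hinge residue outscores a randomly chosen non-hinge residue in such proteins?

We should report about 0.75, or 75%. AUROC is the probability that a randomly chosen positive outscores a randomly chosen negative, with ties counted as half, so it is already the quantity we want.

Training uses nine non-hinge windows per hinge window, whereas real proteins have roughly 32, and one might ask whether that calls for a correction. Because the thinning is random, it changes how common each class is without systematically changing what either looks like. In logistic regression, the main effect is to raise every log-odds score by about the same amount, here ln(32/9), or roughly 1.3. Adding a constant leaves every hinge versus non-hinge comparison as it was. Discarding some negatives may make the fit slightly noisier, but any such cost is already included in the measured performance. The shift would matter if we read the outputs as probabilities of being a hinge, but AUROC uses only their order.

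The test itself represents the proteins we care about. Every residue is scored, related sequences stay on the same side of each split, and regularisation is chosen without using the test data.

We will therefore report the mean AUROC of 0.75 unadjusted, along with its spread across splits. In such proteins, sequence alone ranks a hinge residue above a non-hinge residue about three times in four, compared with one time in two by chance.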